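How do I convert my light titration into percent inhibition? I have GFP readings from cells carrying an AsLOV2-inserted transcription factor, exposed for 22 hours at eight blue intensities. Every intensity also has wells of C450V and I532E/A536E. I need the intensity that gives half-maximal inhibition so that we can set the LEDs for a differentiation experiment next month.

Most people would scale each intensity between its two mutant wells, but those endpoints can move. Over such exposures, both mutants may switch roughly twentyfold, against over a hundredfold for the parent, distorting your midpoint. Instead, use the parent's own values: inhibition = 100 × (dark − sample)/(dark − saturating light). For a dark-state control, make Q513L, which disrupts signal transfer from the flavin. Not every lab sees the same behavior, so verify that it stays flat across your intensities, near the parent's dark output, before normalizing to it.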